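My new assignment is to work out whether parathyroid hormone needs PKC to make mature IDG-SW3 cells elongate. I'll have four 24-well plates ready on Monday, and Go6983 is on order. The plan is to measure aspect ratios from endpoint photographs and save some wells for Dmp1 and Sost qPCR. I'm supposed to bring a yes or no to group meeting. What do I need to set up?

A quick run with Go6983 would have me announcing that PKC is required, when all I'd have shown is that one drug stops elongation. Go6983 does block it in these cells, but the PKC-zeta pseudosubstrate doesn't. Perhaps the pseudosubstrate misses the relevant isoform, or perhaps Go6983 hits something else, such as L-type calcium channels.

So Monday's plates need a second, chemically unrelated inhibitor with the same isoform coverage as Go6983. Before ordering, I'll compare their off-targets at my working doses, since a shared one could make them agree misleadingly.

I also need evidence that each drug works from start to finish. I'll reserve wells for blotting a phosphorylated PKC substrate soon after the hormone goes in and again when I take the photographs.

The qPCR gets its own score. Dmp1 and Sost can still fall when elongation is blocked, so they can't stand in for shape.

If PKC activity escapes either drug, I'll fix the dosing and rerun. If both hold it down but only Go6983 stops elongation, I'll propose an off-target search. I'll bring a yes only if both hold it down and both stop elongation.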